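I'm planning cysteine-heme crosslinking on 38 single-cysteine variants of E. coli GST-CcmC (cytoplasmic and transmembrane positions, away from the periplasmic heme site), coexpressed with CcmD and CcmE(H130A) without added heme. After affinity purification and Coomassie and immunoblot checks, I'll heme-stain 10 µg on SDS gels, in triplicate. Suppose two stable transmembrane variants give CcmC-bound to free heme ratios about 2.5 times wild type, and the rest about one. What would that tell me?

Your readout depends on a cysteine forming a thioether with a heme vinyl group, so that the heme stays with CcmC in SDS. The cysteine could also disturb heme loading or binding. However, lower loading alone should reduce bound and free signals together. To mimic your result, it would need to cut free heme by about 60% while sparing the CcmC signal, or substantially increase noncovalent retention in SDS. Both are possible, but they are unlikely explanations for stable variants that still assemble. Your raw band intensities will show whether the bound signal really rose.

The detergent and SDS do more than solubilize protein: they can mobilize heme and expose buried thiols, allowing adventitious attachment. Yet all 38 variants receive that treatment, and 36 stay at background, including the accessible cytoplasmic ones. Indiscriminate labelling fits that pattern poorly, particularly with no added heme. Likewise, any glutathione or reducing agent that alters heme staining should affect the variants similarly.

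I would read the two positions as specific sites where endogenous heme comes close enough to crosslink within CcmC's membrane region. Given their distance from the periplasmic site, they are good candidates for a heme entry site or transit route. The 2.5-fold ratio does not measure occupancy, and the negative positions do not exclude contact, since crosslinking needs the right geometry. To claim that heme must travel this way, you would need substitutions there that impair heme delivery to wild-type CcmE while leaving the complex intact.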